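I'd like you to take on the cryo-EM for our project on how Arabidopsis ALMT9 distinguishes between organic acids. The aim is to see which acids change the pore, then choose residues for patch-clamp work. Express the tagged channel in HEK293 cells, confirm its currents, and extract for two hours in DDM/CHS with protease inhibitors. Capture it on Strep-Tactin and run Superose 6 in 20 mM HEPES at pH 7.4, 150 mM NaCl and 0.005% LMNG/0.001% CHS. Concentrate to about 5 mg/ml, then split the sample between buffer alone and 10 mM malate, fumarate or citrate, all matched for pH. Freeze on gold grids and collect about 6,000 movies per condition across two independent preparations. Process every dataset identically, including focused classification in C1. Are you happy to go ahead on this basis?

My main hesitation is whether the purified channel will still be able to respond to the acids. Currents in HEK293 cells will show that the tagged protein works in a membrane, but two hours in DDM/CHS followed by LMNG/CHS could strip bound phospholipids or replace them with sterol. If lipids beside or within the pore take part in gating, I could get four sharp, nearly identical maps and wrongly conclude that the acids change nothing. CHS is also an anionic amphiphile, so it might occupy positively charged sites that matter here. I can't tell how likely this is for ALMT9, but both preparations would share the problem, and their agreement would falsely reassure me.

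I'm less worried about the comparison itself. Splitting one sample and matching pH removes the obvious confounders, while focused classification in C1 should preserve asymmetric or minority states, provided they survive purification. Chloride may compete with the acids, but it is a physiological substrate, and 10 mM is a reasonable concentration at which to seek a malate response. The absence of voltage may make open states rare, though I can still use binding and local rearrangements to choose residues for patch clamp to test. Six thousand movies should suffice with decent grids, and collecting more would not restore a missing lipid.

I'm happy to take it on, with one change before the full collection. I'll extract half of the first batch as written and half briefly in LMNG, omitting CHS throughout, then collect modest buffer and malate datasets from each. I'll compare lipid density around the pore and the shift in classes with malate, and run all four conditions in whichever preparation better preserves a response, keeping your protocol if both respond alike.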